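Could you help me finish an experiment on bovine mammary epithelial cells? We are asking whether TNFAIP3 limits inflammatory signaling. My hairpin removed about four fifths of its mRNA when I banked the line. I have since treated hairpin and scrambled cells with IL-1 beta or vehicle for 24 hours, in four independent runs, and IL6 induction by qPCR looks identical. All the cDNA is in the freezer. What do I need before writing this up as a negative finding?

Thaw that cDNA and measure TNFAIP3 in all four groups. Stimulation can bring a silenced transcript back within 24 hours, so your lines may have become alike during treatment. The scrambled cells cannot settle this, since recovery can happen without any change in controls. Support for this effect is limited to mRNA in another system, so treat it as something to test.

1. Subtract the reference Cq from the TNFAIP3 Cq to get ΔCq.
2. Calculate the fraction remaining, R = 2^−(ΔCq_hairpin − ΔCq_scrambled), separately for vehicle and IL-1 beta.
3. Test the hairpin-by-treatment interaction on ΔCq for both genes. Plot everything against vehicle-treated scrambled cells to see which line moved.
4. If R climbs toward 1 with treatment, call the IL6 result inconclusive and repeat with a CRISPR knockout. Also try overexpression, which should lower IL6 induction if TNFAIP3 restrains it.
5. If R stays low, blot for the protein across the treatment period. Sustained protein depletion rules out rebound, leaving saturation, bypass, redundancy or a real absence of effect.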